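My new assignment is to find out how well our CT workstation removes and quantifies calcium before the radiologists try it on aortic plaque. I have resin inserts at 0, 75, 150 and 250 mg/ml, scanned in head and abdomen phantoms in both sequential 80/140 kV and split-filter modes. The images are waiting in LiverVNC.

These HU values come from two spectra that each harden while crossing the phantom, so their ratio depends on diameter. It may rise for sequential scans yet drop for split-filter scans. I will therefore fit low against high HU for every size and mode before predicting any bias. The default correction follows iodine's larger shift, so in the abdomen I would expect leftover calcium and readings a fifth short sequentially, and possibly saturation of either sign with the split filter. I will disable it, enter each matching slope, and check subtraction against plain resin.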